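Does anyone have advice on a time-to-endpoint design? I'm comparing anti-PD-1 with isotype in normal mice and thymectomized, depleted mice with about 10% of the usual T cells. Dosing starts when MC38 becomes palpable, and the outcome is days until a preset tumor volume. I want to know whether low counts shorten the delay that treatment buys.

Whatever your endpoint, starting that early can make the hosts look alike, because even a depleted T-cell pool may cope with tiny MC38 tumors. Try antibody alone in both hosts over a range of sizes that covers 100–200 mm³. Results there are mixed across labs, so check yours. Should big tumors prove unresponsive in controls, precede antibody and isotype with local irradiation plus cisplatin. Controls can then gain time from blockade while severely depleted animals gain none. Verify this lightly tested approach on a small scale, then test the host × treatment interaction.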